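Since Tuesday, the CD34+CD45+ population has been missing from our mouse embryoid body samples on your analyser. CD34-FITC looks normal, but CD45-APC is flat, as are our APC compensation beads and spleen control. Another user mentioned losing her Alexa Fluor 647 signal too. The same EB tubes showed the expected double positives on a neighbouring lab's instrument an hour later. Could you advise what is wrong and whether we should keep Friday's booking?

This looks like a fault in our analyser's red laser or its detection path. APC and Alexa Fluor 647 both rely on that laser, whereas FITC uses the blue one. With beads, spleen and a second user affected, and your tubes reading correctly next door, your EBs and staining are not the problem. Please move Friday's run to the neighbouring instrument, unless we confirm beforehand that ours is fixed.

The likeliest cause is that the red laser has failed or is switched off, which needs either re-enabling or an engineer. Next is an incorrect laser delay, sometimes caused by air or unstable sheath pressure, which we can correct by purging the fluidics and recalibrating. The third possibility is a swapped or badly seated APC filter, normally around 660/20, or a fault in that detector.

To separate these, we will check the laser status and filters, run QC beads and compare the results with those from before Tuesday. If the other red channels, such as APC-Cy7, still work, the APC filter or detector is responsible. If they are all flat but recover when we adjust the delay, it is timing. If they stay flat, we will need a service visit for the laser or its alignment. We would only call it fixed once QC passes and APC beads are back at their usual brightness.

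If you run next door, take unstained cells, single-stain controls and your spleen control, because voltages and compensation will not transfer. If that instrument is full, you could keep your slot and use CD45 in PE-Cy7 or PerCP-Cy5.5, checked on spleen first. Should neither be possible, stain as usual, fix in 1 to 2% paraformaldehyde for 15 minutes, wash, and store cold and dark to run within a few days.

Please treat any red laser data from our analyser since Tuesday as unreliable, and send us your bead file and the time of your last good run to help us date the fault.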